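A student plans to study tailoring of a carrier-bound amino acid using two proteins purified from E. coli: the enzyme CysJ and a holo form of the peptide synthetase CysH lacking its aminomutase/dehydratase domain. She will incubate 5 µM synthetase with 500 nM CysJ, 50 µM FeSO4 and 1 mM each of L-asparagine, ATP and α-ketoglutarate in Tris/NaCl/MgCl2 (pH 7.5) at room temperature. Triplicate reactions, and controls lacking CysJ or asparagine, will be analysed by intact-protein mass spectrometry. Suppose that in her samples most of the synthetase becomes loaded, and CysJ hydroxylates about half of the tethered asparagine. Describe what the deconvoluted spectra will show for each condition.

The holo synthetase, of mass M, already carries its phosphopantetheine arm. Its adenylation domain activates asparagine and attaches it to that arm as a thioester, adding 132 Da less one water, or 114 Da. CysJ then uses Fe(II), α-ketoglutarate and oxygen to insert one oxygen atom, adding a further 16 Da.

The missing domain could alter the substrate's fate in full-length CysH, but these spectra concern only the shortened protein, in which loading and hydroxylation are given. The deletion simply means that no products of that domain, such as a species 18 Da lighter from dehydration, are expected.

Without asparagine, the spectrum will show only the holo peak at M, because CysJ has no tethered substrate. Without CysJ, it will show a dominant peak at M + 114 Da and a small residual peak at M. The complete reaction will show a small peak at M and two peaks of roughly equal intensity, at M + 114 Da for asparaginyl-CysH and M + 130 Da for hydroxyasparaginyl-CysH.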